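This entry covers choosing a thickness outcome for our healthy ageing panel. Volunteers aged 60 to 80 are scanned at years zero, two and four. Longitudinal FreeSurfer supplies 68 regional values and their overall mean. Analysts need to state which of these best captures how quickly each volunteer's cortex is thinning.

1. Expect the mean to rank around or slightly above the middle, because averaging reduces true slope variance and error similarly.
2. Estimate slope variance S, using percent per year, from comparable cohorts with at least four scans over more than four years. Shorter series inflate it.
3. Estimate E as half the variance of percentage differences between separate-day rescans. Same-session pairs hide error.
4. Rank measures by S/(S + E/8), which is their reliability under our schedule.
5. Repeat with other cohorts, because one dataset's order seldom carries over.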